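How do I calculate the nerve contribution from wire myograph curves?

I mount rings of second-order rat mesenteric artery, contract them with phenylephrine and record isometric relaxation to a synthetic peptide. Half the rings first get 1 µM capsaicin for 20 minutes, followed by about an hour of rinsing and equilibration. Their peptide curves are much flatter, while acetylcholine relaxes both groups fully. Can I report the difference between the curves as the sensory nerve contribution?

That difference may also contain most of the peptide's nitric oxide (NO) response. Capsaicin makes nerves release CGRP, which suppresses endothelial NO synthesis by opening pannexin-1 channels. Expect some loss by 15 minutes and possibly almost complete loss by an hour. Full acetylcholine relaxation cannot rule this out, because prostanoids substitute for NO and hyperpolarization survives. Extra rinsing is unreliable too, as NO synthase expression declines by three hours.

The evidence is narrow, coming from perfused male rat beds in one laboratory. The first step below tells you whether it holds in rings. Pair every step with time-matched vehicle rings.

1. Make acetylcholine depend on NO. Incubate with 10 µM indomethacin for 15 minutes and keep it in the bath. Contract with 70 mM KCl, removing equimolar sodium, then add 100 nM acetylcholine for one minute. Test before capsaicin and when you would add peptide. Indomethacin is essential, since potassium leaves prostanoid relaxation intact. Use neighboring rings, because potassium also excites nerves.

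2. Apply 300 nM SNAP, an NO donor, for two minutes. Normal relaxation here with diminished relaxation in step 1 places the defect in the endothelium. Report it, and retain those rings.

3. Repeat the peptide curves on phenylephrine with and without 100 µM nitro-L-arginine, allowing at least 45 minutes. Include indomethacin, as blockade lasting over an hour brings in prostanoids too.

4. At comparable tension with both inhibitors, subtract the capsaicin rings' percentage relaxation from the vehicle rings'. A surviving difference argues for nerves. If the curves converge, lost NO may be responsible, although nerves could act through NO.

5. Seek independent support by testing the peptide against 300 nM CGRP(8–37) in rings that have never seen capsaicin.

If you cannot add experiments, describe the relaxation as capsaicin-sensitive and say that sensory nerves or endothelial NO could mediate it.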